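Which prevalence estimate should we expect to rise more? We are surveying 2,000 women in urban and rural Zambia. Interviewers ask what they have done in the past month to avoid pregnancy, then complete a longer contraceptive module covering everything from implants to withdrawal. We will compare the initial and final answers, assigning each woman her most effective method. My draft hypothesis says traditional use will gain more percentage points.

Your most-effective-method rule means a pill user who adds withdrawal adds nothing to traditional prevalence. Meanwhile, naming each method uncovers substantial modern use, even doubling implant and injectable reports in some settings. I would predict the larger gain for modern methods.

Ask everyone about every unmentioned method. Calculate weighted changes in modern-only (ΔM), traditional-only (ΔT) and combined use (ΔC). Compare ΔM + ΔC with ΔT. Also report the any-use traditional gain, ΔT + ΔC, which modern gains can still rival. Evidence elsewhere is mixed, so check each site.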